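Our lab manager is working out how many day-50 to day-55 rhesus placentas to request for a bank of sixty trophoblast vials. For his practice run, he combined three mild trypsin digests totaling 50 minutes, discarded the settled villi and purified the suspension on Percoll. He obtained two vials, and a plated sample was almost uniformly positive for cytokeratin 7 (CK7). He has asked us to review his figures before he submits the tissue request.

Most people would divide sixty by two and request thirty placentas. That probably overstates the need, because the discarded villi can hold most of the freezable trophoblasts. He should first repeat the preparation with five extra 30-minute rounds of 0.2% trypsin, agitated at 37 °C, assessing each separately because the cutoff is uncertain. After Percoll and a day on collagen, he should accept fractions in which at least 90% of cells are CK7-positive and vimentin-negative, since early cells often carry both markers. Then he can divide sixty by the acceptable vials per placenta, allowing for thawing losses.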